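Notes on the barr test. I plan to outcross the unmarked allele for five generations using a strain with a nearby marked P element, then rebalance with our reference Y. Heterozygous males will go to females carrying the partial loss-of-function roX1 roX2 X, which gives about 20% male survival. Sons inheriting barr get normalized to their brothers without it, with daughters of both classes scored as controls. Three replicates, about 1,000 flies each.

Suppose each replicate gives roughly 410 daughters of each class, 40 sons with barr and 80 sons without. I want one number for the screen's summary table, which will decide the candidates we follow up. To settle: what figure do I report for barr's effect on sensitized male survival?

Sibling normalization comes from crosses in which the two classes share a vial, can be told apart reliably, and differ mainly at the tested locus. This cross largely meets those conditions. Every son receives the sensitized X from his mother and the reference Y from his father, and the unmarked allele can be scored by absence of the marker on the paternal homolog.

Background from the P-element strain could still alter male survival. However, unlinked variants segregate equally into both classes of sons, so they shift the baseline without creating a difference. Variants on the barr chromosome, or on its homolog, do not cancel, and five generations will leave some original sequence around the allele. To explain the result, these would have to produce a twofold, male-specific difference. That is possible but unlikely, particularly as the control sons survive at 80/410, or 19.5%, matching the expected 20%. An independent allele can settle it during follow-up.

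General harm from carrying barr, or unequal transmission, would also reduce its sons. Either should normally show in the daughters too, and their ratio is 410/410, so no correction is needed.

The figure to report is a relative male survival of 0.50, calculated as (40/80)/(410/410). Heterozygous barr halves sensitized male survival, from about 19.5% to 9.8%, and merits follow-up as an enhancer of roX1 roX2 male lethality.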